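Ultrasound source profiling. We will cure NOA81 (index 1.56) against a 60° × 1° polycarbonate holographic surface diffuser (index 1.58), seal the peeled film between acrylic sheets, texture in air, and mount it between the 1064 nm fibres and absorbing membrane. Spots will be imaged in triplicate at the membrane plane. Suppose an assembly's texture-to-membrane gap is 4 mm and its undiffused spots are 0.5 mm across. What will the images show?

Each spot should become a narrow line. A 60° spread over 4 mm gives a length of about 2 × 4 × tan 30°, or 4.6 mm, while 1° adds at most about 0.07 mm to the width.

The cast is a negative of the original in a different material, so could it spread light differently? Inversion reverses each surface slope, but this random texture has essentially equal numbers of opposite slopes, leaving the spread and its orientation unchanged. Deflection scales roughly with the index step at the texture. Because the texture faces air, that step falls only from 0.58 to 0.56, about 3%, giving roughly 58° × 1°. This shortens the line by only about 0.2 mm.

The replica should therefore behave much like the original. The triplicate images should show soft-ended stripes roughly 4–4.5 mm long and 0.5–0.6 mm wide, aligned with the wide-angle axis, with lengths towards the lower end if the acrylic cover occupies about a millimetre of the gap.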